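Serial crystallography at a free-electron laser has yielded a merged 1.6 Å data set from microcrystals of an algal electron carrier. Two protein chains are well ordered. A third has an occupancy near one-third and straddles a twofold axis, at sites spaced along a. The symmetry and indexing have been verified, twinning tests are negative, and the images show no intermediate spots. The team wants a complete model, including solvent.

**Why is a lower contour not enough for building the third chain?**

Merged serial data describe an average cell, just as rotation data do. The chain and its symmetry mate remain superimposed at every contour, so side chains and waters are easily misassigned.

**How can the two be separated?**

Build in a temporary tripled cell whose sites hold one orientation, the other and a vacancy, checking the space-group operators. Copy the ordered chains by one and two original a translations, include the third chain once, and make everything fully occupied. Reindex as (3h, k, l). Above all, extend the free-R flags to all unmeasured reflections, retaining the old assignments, so that REFMAC5 fills in calculated map terms. After each rebuild, regenerate the translated copies and refine with NCS restraints.

**What should be trusted and deposited?**

Two-thirds of the terms are calculated, so attractive density proves little, and experience with the method is slight. Collapse to the real cell, set the third chain and its solvent to 0.33, and refine once against the original data. Deposit that model after checking geometry, R-free and difference density.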